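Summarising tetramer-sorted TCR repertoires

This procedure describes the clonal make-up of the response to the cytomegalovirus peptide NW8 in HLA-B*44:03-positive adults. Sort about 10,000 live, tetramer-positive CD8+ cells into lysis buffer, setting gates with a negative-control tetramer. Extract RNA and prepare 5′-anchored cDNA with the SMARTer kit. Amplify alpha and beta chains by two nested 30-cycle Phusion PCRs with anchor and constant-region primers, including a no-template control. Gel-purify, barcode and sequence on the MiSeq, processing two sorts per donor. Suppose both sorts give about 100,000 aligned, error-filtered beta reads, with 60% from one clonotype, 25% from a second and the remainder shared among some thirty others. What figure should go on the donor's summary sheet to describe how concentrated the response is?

First consider whether read shares are a fair guide to cell shares. Two 30-cycle PCRs without molecular identifiers could amplify some templates more than others. To change the picture, however, that bias would have to turn a fairly even repertoire into one in which two clonotypes supply 85% of the reads. Anchor and constant-region primers give every beta chain the same priming sites, removing the main source of V-gene bias. About 10,000 cells supply enough starting transcripts that chance early amplification has little effect on the common clonotypes, and agreement between the two sorts confirms this. Differences in transcript content and amplification efficiency may move the shares modestly, but the read frequencies are adequate for this summary.

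Use Simpson's concentration index, the sum of the squared clonotype frequencies. It is the probability that two randomly drawn reads belong to the same clonotype, and it approaches 1 as a single clonotype takes over. It suits these data because it is driven by the abundant, well-measured clonotypes and barely depends on the exact number of rare ones.

The leading clonotype contributes 0.60 squared, or 0.36. The second contributes 0.25 squared, or 0.0625. The remaining thirty average 0.5% each and together add roughly 0.001, or slightly more if they are uneven. The total is about 0.42. Its reciprocal, about 2.4, is the number of equally abundant clonotypes that would give the same concentration. For comparison, 32 equally abundant clonotypes would give an index of about 0.03.

Calculate the index for each sort and record the mean, naming the formula so that it is not confused with one minus the index. For this donor, enter "Simpson concentration 0.42 (sum of squared beta-chain read frequencies), strongly oligoclonal, with the top two clonotypes accounting for 85%."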